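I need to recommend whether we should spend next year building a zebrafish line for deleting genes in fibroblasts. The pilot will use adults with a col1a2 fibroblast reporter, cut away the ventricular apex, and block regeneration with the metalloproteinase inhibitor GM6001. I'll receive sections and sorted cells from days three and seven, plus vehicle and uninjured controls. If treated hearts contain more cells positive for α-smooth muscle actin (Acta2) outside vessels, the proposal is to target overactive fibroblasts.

A quick yes could commit us to the wrong cells. In resected adult zebrafish hearts, the extra Acta2-positive cells seen with GM6001 at day seven lack the col1a2 reporter, and their origin is unresolved. Normally responding fibroblasts there don't detectably induce Acta2 anyway. I'll therefore co-label Acta2, reporter and nuclei, excluding vessels. To judge activation across groups, I'll count reporter-positive cells on both days and measure the activation genes postnb and fn1a/b in fibroblasts pooled with the heart's outer layer. I'll recommend the line only if those measurements implicate fibroblasts.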